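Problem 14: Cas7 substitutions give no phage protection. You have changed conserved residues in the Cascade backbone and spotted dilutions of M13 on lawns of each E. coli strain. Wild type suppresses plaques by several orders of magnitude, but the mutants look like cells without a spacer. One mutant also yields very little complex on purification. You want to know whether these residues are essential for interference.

Weak interference can leave plaque counts unchanged while still reducing plasmid transformation. Presumably, repeated infection cycles overwhelm a partial defence, whereas a colony depends on plasmid establishment in one cell. Poor purification does not prove inactivity either.

To resolve this, induce cas and guide expression before making cells competent, so that complexes are waiting when DNA enters. Prepare at least three independent batches of each mutant, wild type and the no-spacer strain. Electroporate separate aliquots with about 10 ng of compatible empty vector, vector carrying the protospacer and a functional PAM, or a matched seed-mismatch escape plasmid. Select for the vector and calculate colonies per microgram.

For each batch, take log10(empty / target) and subtract the no-spacer value. Wild type should score near 2, and the escape plasmid should behave like empty vector. Any reproducible, target-specific drop means activity. Record "undetectable" only when the confidence interval includes zero and excludes roughly 0.5, and repeat ambiguous cases. That margin is unvalidated and the evidence for better sensitivity is narrow, so include a known weakened mutant if available.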